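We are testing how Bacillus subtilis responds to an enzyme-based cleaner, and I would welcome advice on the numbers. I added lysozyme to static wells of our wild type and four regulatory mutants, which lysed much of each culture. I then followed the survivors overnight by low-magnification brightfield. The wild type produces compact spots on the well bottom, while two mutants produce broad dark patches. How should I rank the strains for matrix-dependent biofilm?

A quick total of dark pixels could rank those two mutants highest even if they make almost no matrix. Mass lysis can leave cells in large aggregates that form without it, and these could supply most of a mutant's signal. The evidence is limited and concerns phage, so test whether lysozyme does the same.

First, and most importantly, run a strain lacking the eps and tasA matrix genes through the entire experiment, with and without enzyme. Its treated wells define what must not count as biofilm.

Next, process all images identically by inversion, local contrast normalization, Gaussian blurring, fixed thresholding, and median filtering. Compare object areas in the treated null with those in wild type. If the null's are larger, choose a maximum area between them, enforce it across the plate, and total the inverted intensity of accepted objects. Record the rejected patches as their own phenotype.

Finally, use wells you did not tune on to verify that the null scores almost nothing and real colonies pass. Try neighboring cutoffs, and confirm the order with a matrix label. Make labeling your main measurement if sizes overlap or growth becomes confluent.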